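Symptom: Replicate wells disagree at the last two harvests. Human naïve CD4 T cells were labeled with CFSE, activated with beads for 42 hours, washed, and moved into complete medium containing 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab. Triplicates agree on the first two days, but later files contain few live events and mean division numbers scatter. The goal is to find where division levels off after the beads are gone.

The replating medium contains both blockers but no IL-2, so the cells are probably dying of deprivation. Repeat with the same antibodies plus 31.6 U/mL recombinant human IL-2. Although this is more than they can neutralize, under CD25 blockade it preserves cells for late harvests without prolonging division. Read the plateau from these wells.

The dose has limited validation, so retain some unsupplemented wells. Look for better late survival with matching mean division numbers wherever both sets remain countable, and cut the dose if division increases.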